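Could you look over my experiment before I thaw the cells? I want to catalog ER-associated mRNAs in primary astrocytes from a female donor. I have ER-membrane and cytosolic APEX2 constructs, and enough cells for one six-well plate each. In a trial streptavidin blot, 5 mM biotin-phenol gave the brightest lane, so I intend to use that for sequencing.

A catalog made that way could credit the ER with RNAs from elsewhere. The blot reports protein tagging, and at 5 mM, biotin-phenol substantially increases off-target RNA capture. Retreating to the usual 0.5 mM would sacrifice yield you cannot spare.

Keep the concentration and change the probe to biotin-aniline. At 5 mM it gives good recovery while remaining selective, with little toxicity of its own.

Give both cultures 30 minutes with it at 37°C, followed by 10 seconds of 1 mM peroxide. Wash three times in quencher containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Proceed directly to extraction, DNase and beads.

Astrocytes may differ from the HEK293T cells behind this advice, so reserve a well for 0.5 mM biotin-aniline. Using input-normalized RT-qPCR, look for greater recovery of a secretory message such as SPARC at 5 mM, with an undiminished SPARC-to-XIST ratio.

If both hold, sequence ER against cytosol, set an ROC threshold using known secretory and nonsecretory messages, and examine surprises by single-molecule FISH.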